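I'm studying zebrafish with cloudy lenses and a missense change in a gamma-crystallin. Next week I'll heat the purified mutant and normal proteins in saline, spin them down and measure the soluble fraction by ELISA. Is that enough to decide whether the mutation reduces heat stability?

Saline alone could give a false negative. Lens cells are extremely crowded, which favours aggregation, and a mutant can look normal until it experiences similar conditions. Heat both proteins side by side, with and without 30% (w/v) Ficoll 70, normalizing each series to its own 4°C control. Find the temperatures of half loss and calculate mutant minus normal in each medium. A gap that is reliably more negative in Ficoll reveals a weakness that saline understates. Evidence on how often this happens is scant, so test it directly with your pair.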